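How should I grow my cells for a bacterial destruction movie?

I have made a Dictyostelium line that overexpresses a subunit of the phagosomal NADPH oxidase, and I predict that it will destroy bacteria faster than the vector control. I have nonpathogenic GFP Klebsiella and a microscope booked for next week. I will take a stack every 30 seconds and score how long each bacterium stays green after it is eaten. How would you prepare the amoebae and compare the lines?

Most people would harvest in early exponential growth, around 7 × 10⁵ cells/mL. Such cells can finish off Klebsiella in 3–5 minutes, though, so your line would have to beat a control that needs only six to ten frames. You could easily miss a real gain.

Give yourself a slower control by growing the cells denser. At 2–5 × 10⁶/mL, expect destruction to take roughly three to six times longer. This is known from just one amoeba and bacterium pairing, so first test your vector control at 0.7, 2, 3.5 and 5 × 10⁶/mL. Commit to the lowest density at which median fluorescence survival is 15–20 minutes and the cells still crawl and eat normally.

Then bring both lines to that density together. If the control overshoots, your line will look better than it is.

Aim for about 30 bacteria per line on each of eight independent days. For each day, divide the control's Kaplan–Meier area over 0–75 minutes by your line's and multiply by 100. Scores consistently above 100, with similar uptake, support faster destruction in dense cultures.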